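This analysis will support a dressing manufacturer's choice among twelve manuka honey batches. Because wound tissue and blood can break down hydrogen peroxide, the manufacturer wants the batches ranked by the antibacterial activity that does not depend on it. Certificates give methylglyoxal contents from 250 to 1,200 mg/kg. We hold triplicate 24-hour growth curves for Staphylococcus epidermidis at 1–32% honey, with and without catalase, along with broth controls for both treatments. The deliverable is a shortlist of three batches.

The batches differ almost fivefold in methylglyoxal (MGO), yet no wells contain MGO without honey. Catalase can weaken inhibition by MGO itself, so ranking on what survives the enzyme could understate non-peroxide activity unevenly and change the shortlist.

We will therefore rerun the batches alongside MGO-matched artificial honeys, identically diluted, with and without catalase. Sugar-only controls will be included.

Our outcome will be delay, D, because sub-inhibitory manuka chiefly extends lag. This is the time to reach 10% of the untreated maximum blank-corrected OD, minus that of broth with the same catalase treatment. Wells that never cross will be reported as over 24 hours and excluded from subtraction.

At a common concentration, we will calculate R = D(MGO) − D(MGO + catalase). Each batch's non-peroxide delay will be reported as roughly between D(honey + catalase) and that value plus R, capped at D(honey). Batches with overlapping ranges will be treated as tied.

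This unvalidated adjustment assumes additive delays and similar MGO behaviour in real and artificial honey. We will check it against directly measured peroxide production before recommending batches.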